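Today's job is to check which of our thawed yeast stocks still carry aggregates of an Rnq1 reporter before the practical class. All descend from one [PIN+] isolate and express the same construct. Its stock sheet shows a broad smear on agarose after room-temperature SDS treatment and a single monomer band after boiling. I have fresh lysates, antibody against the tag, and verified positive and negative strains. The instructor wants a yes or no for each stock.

My only design question is whether one unheated lane per stock will be enough. It would not be enough for a prion domain of unknown behavior. Amyloid from such a domain might remain partly polymeric after boiling, or might need boiling before it could move into the gel at all. I would then need heated and unheated portions of everything, with a smear in either counting as positive.

The stock sheet settles the matter. This very construct, in the isolate these stocks came from, enters the gel without heat and dissolves when boiled. I am only asking whether that known state has been retained, so ordinary scoring applies.

I will spin the lysates gently, incubate them in SDS sample buffer at room temperature, and load one lane each beside the two verified strains. A high smear earns a yes, and monomer alone earns a no. An empty lane will send me back to check expression, sample loss and transfer before I decide. Then I can pass the list to the instructor.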